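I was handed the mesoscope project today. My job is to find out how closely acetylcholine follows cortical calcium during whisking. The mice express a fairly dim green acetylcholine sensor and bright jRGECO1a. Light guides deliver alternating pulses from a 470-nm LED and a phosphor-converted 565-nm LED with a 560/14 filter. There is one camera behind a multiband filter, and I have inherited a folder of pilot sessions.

My camera accepts both colors in every frame, so separation depends on what each LED excites. I am tempted to trust the red frames, since the green sensor hardly absorbs at 565 nm. But that LED also emits near 425 nm, where its bandpass may not block. Green fluorescence would then dilute red ΔF/F and could exaggerate the very correlation I am after. I have to settle this first.

I will start by comparing both LEDs' full spectra with their filters' out-of-band transmission, remembering that I have no dichroic to catch stray light.

Next I will install a 450-nm longpass on the 565-nm side and image a green-only animal with and without it. I cannot look up a reliable size for the leak. If brightness drops beyond ordinary transmission loss, the pilots must be redone.

Then I will image purified green protein, red protein and buffer across several powers and exposures. Energy is E = power × exposure, and R = E(off-peak)/E(on-peak). For each protein at each R, the slope of blank-subtracted off-peak against on-peak fluorescence gives C, which I will read off at my settings.

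I expect an asymmetry, with very little green remaining in red frames and perhaps several percent of red appearing in green frames. Blue light excites jRGECO1a directly, so the longpass cannot help there, and my dim sensor makes this more important.

Only then will I compute F470(corrected) = F470 − C(red) × F565, ahead of ΔF/F. This ignores hemoglobin absorption and adds noise, so I will skip it if contamination proves minor.

Finally, I will vary C and inspect the cross-correlation. A negative dip at zero lag suggests oversubtraction, but zero correlation is the wrong target because these signals do covary. A ligand-insensitive sensor can check doubtful results. Photoswitching of jRGECO1a is a smaller worry unless I use very intense blue light.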